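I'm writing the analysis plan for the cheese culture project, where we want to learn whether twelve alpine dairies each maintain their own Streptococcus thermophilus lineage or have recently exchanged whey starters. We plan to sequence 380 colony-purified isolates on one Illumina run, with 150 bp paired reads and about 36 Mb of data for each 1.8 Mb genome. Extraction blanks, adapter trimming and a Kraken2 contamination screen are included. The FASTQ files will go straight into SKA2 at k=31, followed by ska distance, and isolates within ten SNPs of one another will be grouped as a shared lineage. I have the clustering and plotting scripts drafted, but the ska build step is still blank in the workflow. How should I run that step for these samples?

Your 36 Mb per genome gives about 20-fold coverage, but SKA2 will see less than that. A 150-base read contains 120 overlapping 31-mers, which brings k-mer coverage down to 16-fold. Trimming, errors and the default strict quality filter, which requires every base in the k-mer to pass, will reduce it further. With 380 pooled libraries, I would expect some to end up around eightfold to tenfold.

That matters because the default minimum count of five suits deeper sequencing, where real k-mers comfortably clear it. At an effective depth of eight, random sampling alone puts about 10% of real k-mers below five. A SNP must be recovered in both isolates to count, so two such libraries could lose about a fifth of their differences. A pair twelve SNPs apart could then fall within your cutoff and suggest starter exchange.

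Lowering the count to three reduces that loss to about 1.4% per isolate. The price is admitting more errors, but the same wrong base appearing three times at good quality should be rare at this depth. A count of two would be considerably less safe. Colony purification and your contamination checks make mixtures a smaller concern, and a single run removes differences between runs. There is also little reason to shorten k, since SNPs between close relatives will usually be far enough apart to leave their flanks intact.

I would use a count of three and apply the quality threshold to the middle base, where the SNP is called. I am fairly confident this suits your data better than the defaults. Make a tab-separated file giving each sample name and its two trimmed FASTQ paths, then run `ska build -f samples.tsv -o dairies -k 31 --min-count 3 --min-qual 20 --qual-filter middle --threads 8`. Before clustering, inspect the per-sample k-mer totals with `ska nk`, and resequence isolates that fall well below the rest, since their distances may still be too small.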